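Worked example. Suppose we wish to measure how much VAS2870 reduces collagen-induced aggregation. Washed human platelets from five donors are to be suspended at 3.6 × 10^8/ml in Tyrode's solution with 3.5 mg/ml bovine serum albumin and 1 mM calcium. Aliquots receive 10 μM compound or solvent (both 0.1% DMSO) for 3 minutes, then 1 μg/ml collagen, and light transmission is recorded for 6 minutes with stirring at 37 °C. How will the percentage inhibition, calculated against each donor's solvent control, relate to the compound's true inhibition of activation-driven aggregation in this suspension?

The calculated percentage should be a good estimate of the true inhibition under these conditions, apart from ordinary donor and pipetting variation.

Light transmission rises as activated platelets clump, and each treated aliquot is compared with one containing the same donor's platelets, DMSO, calcium and collagen. The difference therefore belongs to the compound.

Could the compound simply be injuring the membranes, leaving platelets unable to respond? That would require substantial damage within minutes. Detergent-like injury generally takes higher free concentrations than are available here, and VAS2870 is not a typical surfactant. Moreover, 3.5 mg/ml albumin is roughly 50 μM, a fivefold molar excess that should bind some of this lipophilic compound and limit its entry into membranes. Injury is thus an unlikely explanation for reduced aggregation.

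For each donor, calculate 100 × (1 − treated response/control response), using maximal aggregation over the 6 minutes. For example, 30% aggregation against a control of 75% gives 60% inhibition. Report the mean and spread of the five values as the effect of 10 μM VAS2870 against 1 μg/ml collagen.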